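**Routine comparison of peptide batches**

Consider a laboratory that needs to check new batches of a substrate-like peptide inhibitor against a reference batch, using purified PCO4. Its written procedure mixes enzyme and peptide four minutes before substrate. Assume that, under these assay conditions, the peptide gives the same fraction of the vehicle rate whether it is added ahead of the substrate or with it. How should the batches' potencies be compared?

The written procedure should be used as it stands. Preincubation needs scrutiny when unreactive RAP2.12 mimics are first screened against PCO4, because enzyme held with them can run several times faster than enzyme held alone, although adding them with substrate produces little or no gain. In this example, however, the two orders give the same ratio to vehicle. Order therefore does not matter for this peptide under these conditions, and duplicating every batch test in both orders would spend material on a question already answered.

Prepare the new and reference batches at matching, verified concentrations. Dispense enzyme from a common dilution, add peptide or vehicle, and wait four minutes. Start each reaction with substrate and measure product over the early, linear period, with replicates of every batch in the same session.

Calculate percentage inhibition as 100 × (1 − rate with peptide ÷ rate with vehicle). Compare each new batch with the reference, and accept those that fall within the laboratory's usual tolerance.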